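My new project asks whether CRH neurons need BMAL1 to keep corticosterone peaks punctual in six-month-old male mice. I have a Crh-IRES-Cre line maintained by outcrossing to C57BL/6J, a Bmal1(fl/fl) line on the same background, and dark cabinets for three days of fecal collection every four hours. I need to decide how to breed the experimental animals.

Handling stress is the obvious concern with corticosterone, but collecting feces spares me repeated restraint and bleeding.

The less obvious issue is that I will be letting a genotype stand for the state of every target cell. Genetic tools can act on only part of a population, and the remainder can conceal what the population does. I remember that an activation reporter misses most activated fibroblasts early after a heart attack, probably because it trails the protein, so the sorted groups look too much alike. If my usual single Cre allele left enough neurons ticking, I would wait six months for punctual peaks and wrongly call their clock dispensable.

That can happen with Crh-IRES-Cre: heterozygotes can retain paraventricular BMAL1 and normal rhythms, presumably because recombination falls short, while homozygotes lose the protein. So I will cross the lines, backcross double heterozygotes to Bmal1(fl/fl), and intercross the Crh(Cre/+); Bmal1(fl/fl) offspring. Genotyping both Crh alleles will identify the quarter that are Crh(Cre/Cre). Since other groups' results are mixed, I will co-stain CRH and BMAL1 in young mice of each dose before ageing a cohort. To catch side effects of the double knock-in, I will age Crh(Cre/Cre); Bmal1(+/+) males alongside the knockouts and confirm that their rhythms are normal.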